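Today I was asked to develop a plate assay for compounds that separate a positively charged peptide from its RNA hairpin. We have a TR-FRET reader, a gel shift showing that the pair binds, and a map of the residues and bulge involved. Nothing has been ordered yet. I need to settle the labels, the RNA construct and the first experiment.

My instinct is to buy biotin and streptavidin and chase the largest signal. But a screen detects signal loss. With Tat-TAR, streptavidin on either partner can light up wells largely regardless of specific binding, and extra RNA length can add bulge-independent signal. That knowledge comes from a single pair and buffer, so I must test mine.

I will start with an N-terminal FLAG peptide, europium anti-FLAG and a short 5′-Cy5 hairpin. The same order needs an arginine-substituted peptide and a bulge deletion, each labeled and unlabeled, plus unlabeled wild types.

My first plate will ask three questions of the 665/615 nm ratio. Does each labeled mutant bring it toward the no-peptide level? Does excess unlabeled wild type suppress it? Do unlabeled mutants leave it alone? Any failure sends me back to the tag or RNA length.

If all three hold, I can live with a signal only severalfold over background. I will then tune concentrations and seek Z′ above 0.5, using competitor-treated wells as my low control.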